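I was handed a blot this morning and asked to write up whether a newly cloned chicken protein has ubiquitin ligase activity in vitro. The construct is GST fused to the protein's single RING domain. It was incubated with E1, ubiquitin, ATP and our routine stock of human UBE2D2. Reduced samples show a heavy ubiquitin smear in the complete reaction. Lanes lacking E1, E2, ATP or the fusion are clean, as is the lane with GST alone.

Does the empty no-E2 lane mean what it seems to? I would hesitate if someone were using a truncated HECT ligase to prove an E2 active. A HECT domain has its own catalytic cysteine, and there is limited evidence that one can make chains when supplied with an E2 variant that never holds ubiquitin. In that setting, omission confuses being present with doing chemistry, and I would want a thioester gel and a cysteine-to-alanine E2.

This construct, though, is a lone RING domain. It forms no ubiquitin thioester of its own and works by promoting discharge from a charged E2. The tag, truncation and species mismatch do not change that. UBE2D2 is an established carrier, serving here as a reagent.

The ordinary controls therefore answer the question. The products need E1, E2 and ATP, the E2 does not make them unaided, and GST does not account for the stimulation.

I will write that the chicken RING domain promotes ubiquitin conjugation with UBE2D2 in vitro, and assemble the figure from the existing lanes.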